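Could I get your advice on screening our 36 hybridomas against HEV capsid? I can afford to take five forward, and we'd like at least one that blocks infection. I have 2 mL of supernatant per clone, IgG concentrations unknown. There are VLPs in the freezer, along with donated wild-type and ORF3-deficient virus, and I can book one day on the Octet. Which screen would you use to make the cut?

I'd make the cut with a direct neutralization screen, because tight binding doesn't reliably predict blocking and 36 clones fit on about three plates.

First run a VLP ELISA and an IgG quantification ELISA, using about 100 µL altogether, so you don't discard a potent clone for being a poor secretor.

Use wild-type virus from cell lysate, and ask the donor how both stocks were made. Wild-type supernatant virus is quasi-enveloped and makes good antibodies look inactive. ORF3-deficient supernatant virus can be too, at least from PLC/PRF/5 cells, and either supernatant can carry secreted ORF2 that competes for antibody. If you only have supernatant, strip it with 1% sodium deoxycholate for 2 hours at 37°C, remove the detergent by 50 kDa ultrafiltration and retitrate. Before screening, check that your stock isn't toxic to the cells and that a known positive serum neutralizes it.

Test hybridoma supernatants at final dilutions of 1:4 and 1:20 in duplicate against about 100 focus-forming units. Incubate for an hour at 37°C, add to cells, and stain for ORF2 after five to seven days. Include a known neutralizing serum and an irrelevant hybridoma supernatant, since spent medium can inhibit by itself. Titrate anything giving over 50% reduction and rank by potency per µg of IgG.

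Spend the Octet day on epitope binning of the best ten or so, treating VLP off-rates as rough because of avidity. Take the three best neutralizers plus two strong binders from other bins. If the infection assay won't work, screen for blocking of VLP binding to liver cells instead. Freeze all 36 clones now so you can revisit the choice.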